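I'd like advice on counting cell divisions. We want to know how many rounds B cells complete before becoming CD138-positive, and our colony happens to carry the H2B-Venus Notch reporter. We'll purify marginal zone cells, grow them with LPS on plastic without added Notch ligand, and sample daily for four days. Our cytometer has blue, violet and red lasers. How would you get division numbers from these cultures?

The fluorescent histone offers a tempting free counter, but you would be using it across a change in cell identity. Counting by dilution requires a uniform starting level and a label that leaves only by being shared between daughters. A cell that starts low or sheds label gets credited with divisions it never made.

Neither requirement is safe here. Marginal zone cells include the brightest B cells, yet about half are dimmer than a typical follicular cell, despite high expression of the Notch target Hes1. That half seems the more prepared to differentiate. And at any given division number, cells with more CD138 are more often Venus-low, perhaps because differentiation speeds removal of the protein. Counting from Venus would tend to overestimate the divisions needed to become a plasmablast, by one for every extra twofold deficit.

Since Venus can't be treated as a dilution-only record in these cells, load them with a far-red division dye before stimulation and count its peaks. Keep an unstimulated, labeled sample to locate generation zero, then report the CD138-positive fraction in each peak each day. If you also want to learn how Venus behaves, culture bright and dim founders separately and compare their background-subtracted signals with one halving per generation, but take the division numbers from the dye.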